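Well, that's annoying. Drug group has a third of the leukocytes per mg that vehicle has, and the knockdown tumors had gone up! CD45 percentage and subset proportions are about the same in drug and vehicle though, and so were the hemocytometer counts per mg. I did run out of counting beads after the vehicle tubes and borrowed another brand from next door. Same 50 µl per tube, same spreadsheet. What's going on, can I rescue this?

The borrowed beads almost certainly have a different concentration, and your spreadsheet still uses the old one. Beads three times as concentrated would give exactly this drop, so it should be rescuable.

1. Get the concentration from the borrowed bottle, checking whether it's per µl or per 50 µl.
2. Recalculate cells per mg as (cell events / bead events) × total beads added / mg of tumor represented in the tube.
3. If a gap remains, check the bead gate, since brands differ in scatter and fluorescence, and some contain two populations.
4. If the beads still look unreliable, use hemocytometer counts per mg × CD45 fraction of live cells for both groups.

Expect drug and vehicle to come out similar. That still differs from the knockdown, so check target engagement in any leftover tumor.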